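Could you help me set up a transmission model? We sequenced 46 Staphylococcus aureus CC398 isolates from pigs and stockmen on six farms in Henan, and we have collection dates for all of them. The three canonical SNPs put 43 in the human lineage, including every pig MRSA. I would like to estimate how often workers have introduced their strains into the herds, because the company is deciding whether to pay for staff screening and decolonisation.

Reassign the lineages before counting introductions. Those SNPs recognise the livestock clade common in Europe and North America. China has a separate, decades-old animal clade, including pig MRSA, that types as human. Your model could mistake long circulation in pigs for recent spread from staff.

1. Add Chinese animal, worker and patient genomes, plus international references. Regional animal genomes matter most, especially methicillin-susceptible ones, which form most of that clade.
2. Build a core-genome tree with recombination masked, using the SNPs only to find the classic livestock branch.
3. Annotate host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.
4. Call isolates regional livestock when they fall in a supported animal clade outside that branch and lack a complete immune evasion cluster. Look for tet(L) as support, since tet(M) is the classic clade's marker.
5. Call isolates human-associated when they group with human isolates, generally retaining immune evasion genes. Leave the rest unresolved.

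Only pig isolates nested in human clades are candidate introductions of human strains. Workers might still carry the animal clade between herds, but the SNP calls cannot justify decolonisation.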